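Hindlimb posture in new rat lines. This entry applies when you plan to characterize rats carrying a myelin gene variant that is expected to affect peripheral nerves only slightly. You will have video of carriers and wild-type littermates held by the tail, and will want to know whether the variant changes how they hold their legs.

1. Seek approval for six continuous minutes of filming, with veterinary advice on whether that is acceptable for rats of this weight. Mildly neuropathic L-MPZ heterozygous mice tend to close their hindlimbs only after minutes, so a half-minute look would probably miss them. Check for a similar delay in rats, without assuming the same timing.
2. Set landmarks and frame selection in advance, and conceal genotypes, to limit scoring bias.
3. If approved, film both groups, stopping for distress.
4. Measure the angle between the hindlimbs at 1–2 minutes and, as the primary outcome, at 4–5 minutes. Compare groups within each window, as individual cutoffs aren't established.
5. Score clasping and angle over the first 30 seconds too, to learn whether the extra time is needed.
6. Follow a late difference with motor nerve conduction and rotarod, adapting the mouse settings of 20 rpm and three five-minute trials. Deficits favor motor impairment, though passive hanging remains possible.
7. Report no difference as a negative test that leaves neuropathy open. Shorten future sessions if an early measure clearly separates the groups, and retain six minutes if they separate only later.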